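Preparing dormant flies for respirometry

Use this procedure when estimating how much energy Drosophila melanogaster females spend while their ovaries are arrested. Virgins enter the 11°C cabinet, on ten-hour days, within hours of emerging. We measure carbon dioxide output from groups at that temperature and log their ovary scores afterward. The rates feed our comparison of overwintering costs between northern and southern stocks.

1. Chart yolk in each stock before booking the respirometer, dissecting at weeks 0, 1, 2, 3, 4, 6 and 9. Cold alone does not guarantee arrest. Roughly half the flies may carry yolk at weeks one to two, and again from weeks six to nine, with a low near week three.

2. Examine four independent groups of ten per date, counting any chamber at stage 8 or above as yolk. Even forty flies leave about 15 points of uncertainty either way near 50%.

3. Schedule respirometry at each stock's lowest incidence, adding a shared date if these differ, since age also affects metabolism. The three-week guide comes from a single laboratory. An unchecked date could make the cost of producing eggs look like a regional difference in dormant metabolism.

4. Dissect the measured flies and report their yolk fraction beside each rate, because some stocks stay partly active even at their minimum.

5. Move spare flies to 25°C at week three. Some mature eggs within a week show that the inactive ovaries were dormant and still functional.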